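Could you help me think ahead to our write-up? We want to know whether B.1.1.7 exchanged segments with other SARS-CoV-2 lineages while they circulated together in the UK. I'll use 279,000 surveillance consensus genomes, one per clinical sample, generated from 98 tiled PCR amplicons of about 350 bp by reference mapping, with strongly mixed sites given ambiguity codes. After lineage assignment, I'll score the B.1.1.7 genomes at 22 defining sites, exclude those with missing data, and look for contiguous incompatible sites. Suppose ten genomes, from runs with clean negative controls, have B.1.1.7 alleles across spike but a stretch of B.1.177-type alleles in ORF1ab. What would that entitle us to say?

The main alternative I'd consider is two lineages in one sample, through coinfection or contamination. Each amplicon amplifies separately, so different lineages can win in different places and produce a mosaic consensus. Clean negative controls argue against widespread contamination, but cannot exclude coinfection or an isolated transfer between samples.

To imitate your result, though, a mixture must favour B.1.177 strongly across neighbouring informative amplicons, then favour B.1.1.7 strongly throughout spike, without leaving ambiguous calls at your scored sites. Ordinary mixtures should produce ambiguity codes and be excluded, provided you count those as missing. Primer mismatches act on individual amplicons, while low template tends to give scattered switches and dropouts. Among 279,000 genomes, a few could slip through with a stretch resting on one or two amplicons. A clean block across several separate amplicons is much harder to explain that way, and the ORF1ab markers are spread over many kilobases.

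I'd also consider reversion or reference filling, since lacking a B.1.1.7 mutation usually just means carrying the ancestral base. That could explain an isolated site, but several adjacent reversions are improbable, and neither process would supply B.1.177's own derived mutations. Your 22 sites alone cannot identify the donor, so those additional mutations should be what justifies the label B.1.177-type.

With blocks of that kind, you could report good evidence that B.1.1.7 recombined with co-circulating B.1.177-like viruses. Show the supporting sites and their read-level allele fractions, which I would expect to be nearly fixed, and label any genome resting on one or two amplicons as provisional. Give breakpoints as intervals between informative sites. Ten genomes need not mean ten events, since matching mosaics in different patients may reflect onward transmission, which would strengthen the case. The count also isn't a recombination rate, because your screen misses exchanges between similar parents and recombinants assigned to other lineages.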